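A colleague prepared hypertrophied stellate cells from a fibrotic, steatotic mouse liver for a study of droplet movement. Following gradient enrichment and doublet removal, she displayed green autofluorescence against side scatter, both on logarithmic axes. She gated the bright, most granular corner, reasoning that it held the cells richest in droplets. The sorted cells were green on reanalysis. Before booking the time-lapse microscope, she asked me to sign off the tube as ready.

Signing off would mistake green cells for intact ones. That corner mostly yields opaque cells that glow throughout and lack discrete droplets, yet pass reanalysis. She should sort again with side scatter capped, taking the medium band of green-bright cells. A linear scatter axis, ideally from the 561 nm laser, lets her resolve that band. Because the boundary varies, she should examine 100–200 cells from each band microscopically and cut where opaque cells become dominant. Only around half her collection will then be intact, so she must pick cells individually for filming.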